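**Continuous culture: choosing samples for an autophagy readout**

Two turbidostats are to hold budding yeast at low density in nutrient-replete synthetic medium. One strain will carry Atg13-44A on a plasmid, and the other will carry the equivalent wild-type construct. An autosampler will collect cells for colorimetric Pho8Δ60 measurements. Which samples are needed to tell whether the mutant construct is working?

These cells never stop dividing, and in that state Atg13-44A can read barely above its control. Hydroxyurea (HU) strongly increases its signal while wild type remains at baseline.

**Remedy.** Transfer cells from both vessels to flasks at OD600 0.3. Assay after four hours with 200 mM HU, alongside drug-free and nitrogen-starved portions.

**Limit.** The gain probably reflects less dilution of active enzyme by growth, although HU could add autophagy of its own. Never report it as flux inside the turbidostat.

**Decision.** Keep the construct if only the mutant responds to HU.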